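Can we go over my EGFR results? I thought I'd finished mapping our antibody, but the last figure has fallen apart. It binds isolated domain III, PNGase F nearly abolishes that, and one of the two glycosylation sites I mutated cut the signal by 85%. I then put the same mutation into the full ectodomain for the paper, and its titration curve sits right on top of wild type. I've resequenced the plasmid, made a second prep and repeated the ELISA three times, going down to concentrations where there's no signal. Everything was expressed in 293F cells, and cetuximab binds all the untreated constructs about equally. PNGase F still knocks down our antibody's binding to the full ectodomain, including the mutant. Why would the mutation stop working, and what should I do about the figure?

The mutation probably works in both constructs, but the full ectodomain has other glycans that can substitute. If your antibody recognizes a glycan feature found at several sites, removing the main one on isolated domain III would cost most of the signal, while removing one of roughly a dozen on the ectodomain would barely register. That fits the mutant remaining PNGase F sensitive. The domain III binding could even be incidental, since isolating a domain may change how its glycans are exposed or processed. Your repeats and full titrations make a technical error unlikely.

Alternatively, the glycan may stabilize a protein epitope that neighboring domains can also support, with wholesale deglycosylation disrupting it. Cetuximab binding doesn't exclude a local change elsewhere.

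The quickest test is to blot reduced and nonreduced wild type and mutant ectodomain, with and without PNGase F, alongside an EGFR construct lacking domain III and an unrelated 293F glycoprotein. Use anti-tag as the loading control. PNGase F sensitive binding outside domain III supports redundant glycans. If binding stays confined to domain III, knock out each of its four sites, including those carrying complex glycans, then test the hits singly and together in the ectodomain. Also test a second substitution that destroys your original sequon. Ectodomain made with kifunensine, or a glycan array, would help define the sugar requirement.

Keep both results in the figure, with the PNGase F controls. You can say that binding is N-glycan dependent and that this site matters in isolated domain III but is dispensable in the ectodomain. Don't yet call the site, or domain III itself, the epitope.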